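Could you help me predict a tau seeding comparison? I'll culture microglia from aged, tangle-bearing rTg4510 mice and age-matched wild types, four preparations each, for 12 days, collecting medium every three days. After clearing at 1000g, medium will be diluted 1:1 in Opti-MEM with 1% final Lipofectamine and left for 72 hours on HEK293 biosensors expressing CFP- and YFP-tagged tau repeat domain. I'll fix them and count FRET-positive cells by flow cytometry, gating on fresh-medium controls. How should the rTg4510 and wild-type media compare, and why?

The rTg4510 medium should give a clearly higher percentage of FRET-positive cells, while wild-type medium should stay at or near the fresh-medium background. The positive fraction may be modest, and I would expect it to be greatest in early collections and to decline afterwards.

Microglia in a tangle-bearing brain engulf aggregated human P301L tau from neurons, synapses and the extracellular space. They degrade it incompletely, so they carry seeds into culture and can release them through secretion, vesicles or cell death. A 1000g spin removes cells and large debris but leaves small aggregates and vesicles in suspension. Lipofectamine delivers this material into the biosensors, where it templates aggregation of the tagged repeat domains, bringing CFP and YFP close enough for FRET. Wild-type mice have no comparable tau aggregates to supply.

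The rTg4510 microglia may also secrete more cytokines, but these are very unlikely to create the signal. The reporter stays soluble without a template, cytokines provide no such template, and HEK293 cells are not generally prone to forming tau inclusions under inflammatory stimulation. Aged wild-type microglia also release inflammatory factors in culture, so that arm already exposes the biosensors to similar material.

The difference would therefore indicate release of seed-competent tau acquired in the brain. Because the transgene is expressed in neurons, the microglia have a finite store, which is why activity should tend to fall with successive medium changes.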